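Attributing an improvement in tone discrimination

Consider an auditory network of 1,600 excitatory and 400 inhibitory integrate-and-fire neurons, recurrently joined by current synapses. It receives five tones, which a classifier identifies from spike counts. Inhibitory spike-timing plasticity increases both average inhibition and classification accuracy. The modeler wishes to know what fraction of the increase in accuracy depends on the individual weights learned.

The appropriate reference is a never-trained network given the same final balance. Define g as mean inhibitory charge per spike divided by mean excitatory charge per spike, using magnitudes. Redraw the weights from their pretraining distribution, multiply inhibition by g_after/g_before, and play the five tones without plasticity.

Confirm that rates, interval variability, correlations and leading principal component variance approximate those after training, retuning g if necessary. Train a separate classifier on each frozen network. With A denoting test accuracy, the fraction sought is

F = (A_after − A_reference)/(A_after − A_before).

Give its interval across seeds. A small F means the firing regime is sufficient, whereas a clearly positive F supports a role for learned structure. If both networks score almost perfectly, repeat with closer tones.

Substituting shuffled weights for the reference can push F above one even when balance explains nearly everything. Shuffling can deprive the most excited neurons of their compensating inhibition, and the formula counts that injury as a benefit of learning. Report a within-type shuffle separately, alongside its firing statistics.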